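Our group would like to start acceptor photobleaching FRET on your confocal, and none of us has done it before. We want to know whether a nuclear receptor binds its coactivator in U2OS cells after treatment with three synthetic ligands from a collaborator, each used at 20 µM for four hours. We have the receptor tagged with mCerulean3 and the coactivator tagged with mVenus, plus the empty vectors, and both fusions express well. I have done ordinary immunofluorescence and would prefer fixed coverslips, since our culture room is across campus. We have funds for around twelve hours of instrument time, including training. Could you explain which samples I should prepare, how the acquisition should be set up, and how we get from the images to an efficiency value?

Fixed coverslips will work. You image the mCerulean3 donor, bleach the mVenus acceptor, and measure how much the donor brightens.

Prepare cells expressing both fusions with vehicle, each ligand and a known agonist if available. Add each fusion alone, receptor plus free mVenus as a negative control, and a linked Cerulean-Venus positive control, which is worth borrowing. Also treat untransfected cells with vehicle and each ligand, because a fluorescent compound can survive fixation and washing, spread into the mountant and skew the result. Use #1.5 coverslips, fix in 4% formaldehyde for 15 minutes, and mount in PBS or non-hardening buffered glycerol. Leave out DAPI, which overlaps the donor, and antifade, which hinders bleaching. Image within a few days.

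Use a 63x objective with the pinhole at about 2 Airy units. Excite the donor at 440 or 458 nm and collect about 465 to 500 nm, then excite Venus at 514 nm and collect 525 to 580 nm. Keep imaging power low, avoid saturation and hold settings constant. Take three images, bleach the whole nucleus at full 514 nm power until at least 90% of the Venus is gone, then take three more. Choose moderately expressing cells with similar acceptor-to-donor ratios, ideally with acceptor in excess.

In Fiji, align the images, subtract background and measure mean nuclear donor intensity. Efficiency is (after minus before) divided by after, so a rise from 900 to 1,000 is 10%. Unbleached neighbours show how much fading to correct for, donor-only cells should give about zero, and acceptor-only cells reveal any bleaching product in the donor channel. Real interactions often give only a few percent, so compare against vehicle and the negative control. No FRET does not exclude binding, as the tags may be too far apart.

Spend three hours on training and controls, then three hours on each of three independent preparations, aiming for 10 to 15 nuclei per main condition each time. In the first session, image the untransfected coverslips in both channels before and after a bleach, checking raw signal in and between cells. Ligands that match vehicle need no correction. If one glows, extra washes may help, but repeat the check before trusting its efficiency.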